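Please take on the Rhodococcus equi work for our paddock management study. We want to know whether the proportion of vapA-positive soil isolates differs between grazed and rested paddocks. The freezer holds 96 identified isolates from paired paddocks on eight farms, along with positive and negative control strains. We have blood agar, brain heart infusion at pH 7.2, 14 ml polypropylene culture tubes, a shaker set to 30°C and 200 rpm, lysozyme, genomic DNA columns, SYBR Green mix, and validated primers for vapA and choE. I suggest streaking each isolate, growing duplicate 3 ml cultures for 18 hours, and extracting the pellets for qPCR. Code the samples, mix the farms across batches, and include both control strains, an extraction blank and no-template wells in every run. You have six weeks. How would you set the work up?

Growing an isolate before typing it works for chromosomal genes because they stay put, but vapA sits on a plasmid that R. equi can lose. If my cultures favoured cured cells, I could end up scoring virulent isolates as negative while choE amplified perfectly. That pressure arises mainly during repeated growth at around 37°C, when the virulence genes are expressed and costly, and mild acidity induces them further. Here I have one streak and 18 hours at 30°C and pH 7.2, so I expect little loss. Even a partly cured culture would leave ample template for a presence or absence call.

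Extraction gives me brief pause, because column kits are most at home with easily lysed bacteria and this organism has a tough, mycolic acid envelope. However, I have lysozyme, and choE reports on the same extract. Poor lysis or inhibition would show up as a failed sample, so I wouldn't mistake it for a vapA-negative isolate. The same goes for a thin culture, though 3 ml shaken in a 14 ml tube should give plenty of cells.

Carryover from positive isolates could inflate the proportion, but the blanks, negative strain and duplicate cultures should reveal it, and coding and mixing the farms make a batch effect unlikely to pass for a grazing effect. What limits me most is having about six isolates per paddock. A modest difference could go undetected, which affects how I word the conclusion but gives me no reason to alter the bench work.

I'll set it up as proposed. The 192 cultures fit into eight batches of 24 plus controls, which I can streak, grow at 30°C, extract and run in four weeks. That leaves two weeks for any repeats and for comparing grazed with rested paddocks within farms, reporting the difference with its confidence interval.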